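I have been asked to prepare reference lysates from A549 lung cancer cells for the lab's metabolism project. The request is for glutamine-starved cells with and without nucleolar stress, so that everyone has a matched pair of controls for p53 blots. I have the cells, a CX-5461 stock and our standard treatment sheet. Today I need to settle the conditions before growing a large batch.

Ordinarily I would copy the sheet's 1 µM, but after glutamine withdrawal that can leave pre-rRNA undepleted and p53 unmoved, even with uL5/uL18 still being translated. My stressed reference might be unstressed.

I will pilot vehicle, 1, 3 and 10 µM for eight hours in starved and fed cells, measuring p53 and 5′ external transcribed spacer RNA against each medium's vehicle. Then I will scale up the lowest dose changing both, after checking γH2AX and uL5/uL18 dependence. I expect about 10 µM, though that comes from colorectal cells. Only precursor loss without p53 would send me looking downstream.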